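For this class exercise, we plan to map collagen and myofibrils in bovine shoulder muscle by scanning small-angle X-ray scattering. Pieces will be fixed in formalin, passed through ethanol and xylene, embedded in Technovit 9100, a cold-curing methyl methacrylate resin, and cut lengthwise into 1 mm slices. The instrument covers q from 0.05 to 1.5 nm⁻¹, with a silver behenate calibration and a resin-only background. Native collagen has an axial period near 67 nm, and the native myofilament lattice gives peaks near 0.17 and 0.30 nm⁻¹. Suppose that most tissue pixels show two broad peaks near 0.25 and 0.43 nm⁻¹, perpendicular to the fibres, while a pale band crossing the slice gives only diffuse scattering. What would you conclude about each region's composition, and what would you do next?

Start with the ratio of your peaks, which is 1.72, close to the square root of three expected from a hexagonal lattice. Could they instead be collagen's third and fifth orders? Those would lie near 0.28 and 0.47 nm⁻¹, shrinkage would move them higher still, and they would appear along the fibre axis. Yours are perpendicular to it. A calibration error this large is implausible with silver behenate, and resin would not give peaks aligned with the fibres.

That leaves the myofilament lattice, with its first spacing reduced from about 37 to 25 nm. A contraction of roughly 30 percent, with broadening from disorder, is believable after fixation and dehydration.

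The pale band is harder. It is tempting to say that it lacks collagen because the 67 nm series is missing, and your range does include the first order at 0.094 nm⁻¹. But the muscle peaks already show that processing changed the nanostructure. Collagen's axial reflections depend on regular packing and on the electron density difference between gap and overlap zones. Replacing water with resin, which is closer to protein in electron density, could weaken that contrast, while dehydration could disturb the order. Surviving myofilament peaks don't guarantee that collagen peaks would survive too, and subtracting a resin background cannot restore them.

Could the band be fat or a crack? Xylene extracts lipid, so either would now be mostly resin and would also scatter diffusely. Collagen tilted out of the slice could miss the diffraction condition, though wavy connective tissue would probably leave some arcs. A pale band in shoulder muscle fits connective tissue well, but this scan cannot separate it from extracted fat.

I would confidently label most pixels as myofibrillar tissue with a shrunken lattice, and leave the band unassigned, with collagen quite possible. Before embedding the class material, cut a piece through a similar band, scan one half wet and unembedded, and stain a section of the facing half with picrosirius red. If the band stains as collagen and shows its axial orders when wet, run the exercise on hydrated slices.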